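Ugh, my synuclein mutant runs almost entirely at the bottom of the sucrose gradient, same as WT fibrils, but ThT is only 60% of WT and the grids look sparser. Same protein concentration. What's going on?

Your mutant may be partly dense oligomers, which can reach the same sucrose layer as fibrils and would explain both readouts.

Check that first by spinning both unsonicated reactions in sucrose-free buffer at 100,000 g for 30 minutes to pellet fibrils. Quantify supernatant against total, then run the supernatant on your gradient. Anything still reaching the bottom is probably oligomer, provided TEM shows no short fibrils.

If nearly everything pellets:

1. A different fibril structure or bundling would explain both. Sonicate both samples, match pelleted protein concentrations and repeat ThT and TEM. Recovery suggests bundling, while different proteinase K digests support another polymorph.
2. Some material could be amorphous, which also sediments. Look for blobs at low magnification and compare solubility in 1% sarkosyl, which fibrils generally resist. If it dissolves, regrow from freshly gel-filtered monomer.
3. Protein may be lost on tube walls, if you only matched starting concentrations. Dissolve both pellets in 6 M guanidine and compare A280, switching to low-binding tubes if needed.

Neither ThT nor grid coverage reliably measures mass, so don't report 60% ThT as 60% fibril.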